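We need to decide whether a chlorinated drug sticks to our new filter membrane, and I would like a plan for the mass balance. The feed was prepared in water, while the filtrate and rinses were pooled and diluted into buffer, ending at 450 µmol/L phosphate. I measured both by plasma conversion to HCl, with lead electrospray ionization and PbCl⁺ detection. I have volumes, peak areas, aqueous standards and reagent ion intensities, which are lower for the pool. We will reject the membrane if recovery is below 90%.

The customary move is to normalize peak areas to the reagent ions, but here that could pass a bad membrane. It would inflate only the buffered pool, by roughly a quarter, so a true recovery of 80% could look complete.

Lead prefers chloride, a gas-phase selectivity that its aqueous formation constants help predict. Phosphate consumes the original reagent ions, but the resulting PbH₂PO₄⁺ probably remains able to ionize HCl. Reagent depletion therefore exaggerates the chlorine loss about threefold.

1. Prepare equal drug concentrations in water and in your final buffer, with a blank for each.
2. Calculate S as the net PbCl⁺ area in buffer divided by that in water.
3. Read both sample concentrations from the aqueous calibration without normalizing, and divide only the pool's by S.
4. Calculate recovery as pool concentration times pool volume, divided by the product of feed concentration and feed volume.
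5. Spike a portion of the pool and confirm that the same correction returns the added amount.

Support for the threefold figure is limited, so let your own S decide whether you reach 90%.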